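A fruit fly sleeps more while certain neurons are activated, then less afterwards, as though it had slept its fill. Yet the supposedly brain-specific genetic switch also operates in the nerve cord. Blocking it there can remove only the later drop, which probably comes from cord neurons.

In general, whatever a selection tool catches unintentionally has its behaviour credited to the intended target.

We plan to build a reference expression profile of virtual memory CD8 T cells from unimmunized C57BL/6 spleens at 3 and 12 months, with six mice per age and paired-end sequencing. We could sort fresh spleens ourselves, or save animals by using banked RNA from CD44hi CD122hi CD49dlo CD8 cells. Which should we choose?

The banked material was selected by a single rule and then pooled. Any unintended members now contribute to an average bearing the target's name.

- The fly's genetic switch corresponds to the sorting gate.
- The brain neurons correspond to virtual memory cells.
- The cord neurons correspond to Ly49+ regulatory CD8 cells, which can share the gate.
- The apparent sleep rebound corresponds to an apparent aging signature.

These regulatory cells peak in middle age and increase NK receptor transcripts such as Klrk1 as they age, so the reference could assign their genes to the wrong population. Unlike a fly stock, extracted RNA offers no way to subtract the unwanted cells.

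Sort afresh, and divide the gate by Ly49. Add clone 14B11, using naive CD8 and NK cells as negative and positive references. Since findings differ among laboratories, check how large the positive fraction is at each age. Sequence both fractions separately, and build the reference from the Ly49− cells.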